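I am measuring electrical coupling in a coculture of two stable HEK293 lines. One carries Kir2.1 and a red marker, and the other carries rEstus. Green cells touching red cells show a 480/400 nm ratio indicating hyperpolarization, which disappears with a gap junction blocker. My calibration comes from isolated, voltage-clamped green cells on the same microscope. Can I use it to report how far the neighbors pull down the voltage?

Your channel and your sensor are in different cells, and that makes your calibration appropriate. When Kir2.1 is coexpressed with an ASAP-type indicator, it can compress the response and move the midpoint positive, probably through contact within the membrane. Gap junctions pass ions and small molecules, so your green cells receive the electrical influence of Kir2.1 without acquiring the protein. You can keep both lines as they are.

1. Subtract background at each wavelength and calculate ratios from green-cell membranes, checking for bleed-through from the red marker.
2. Fit the clamped cells' ratios against voltage with a Boltzmann function.
3. Invert that fit for the cocultured green cells, flagging values near either plateau, where precision is poor.
4. Subtract the mean voltage of green cells without red neighbors from that of green cells with them, treating independent cocultures as replicates.
5. Repeat for the blocker condition, using isolated green cells to check for direct drug effects.

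Report the blocker-sensitive difference as hyperpolarization transmitted through the junctions.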